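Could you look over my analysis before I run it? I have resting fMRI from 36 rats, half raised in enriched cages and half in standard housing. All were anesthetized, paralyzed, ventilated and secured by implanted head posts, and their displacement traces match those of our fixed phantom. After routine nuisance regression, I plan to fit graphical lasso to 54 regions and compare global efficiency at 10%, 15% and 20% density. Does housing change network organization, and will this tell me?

Head movement adds shared fluctuations to regional fMRI signals, so subjects who move different amounts can appear to have different networks. Graphical lasso is vulnerable at roughly 5–25% density and much less so in denser graphs. When movement varies, regressing the global signal from each series before estimation lessens the problem, while entering it as an additional node does not.

Your densities fall in that range, but your rats are immobilized and register no more displacement than a phantom. There are no differences in head movement to masquerade as a housing effect. Go ahead with your plan.

1. Keep your routine nuisance regression. You have no motion-related reason to add global regression, which can itself distort a group contrast.
2. Tune the penalty for each rat to reach each of your three densities, so that edge counts agree across animals.
3. Calculate global efficiency as the average inverse shortest path length over region pairs.
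4. Compare housing groups, accounting for shared cages and the three tests, and report effect sizes with intervals.

The answer will describe network organization under your anesthetic protocol.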